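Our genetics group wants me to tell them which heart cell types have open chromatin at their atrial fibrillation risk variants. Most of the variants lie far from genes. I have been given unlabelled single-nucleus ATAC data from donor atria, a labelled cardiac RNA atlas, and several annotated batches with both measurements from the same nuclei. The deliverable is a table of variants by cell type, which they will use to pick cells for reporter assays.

Every column of that table depends on my labels. If cardiomyocytes leak into the fibroblast pool, their enhancers will look open in fibroblasts, and someone may assay the wrong cells.

Because the variants are distal, my instinct is to use peaks throughout, and the paired batches would allow it. But labelling happens one nucleus at a time, where most peaks are unobserved. Gene activity can give fewer errors, apparently because aggregation suppresses more noise than signal. I will label with genes and bring peaks back afterwards.

First, I will count fragments in each gene body and its upstream 2 kb, with the same definitions and normalization for paired and unlabelled nuclei. That gives Z_bridge and Z_query.

Second, I will make Y, with one column for each of the K atlas types, holding +1 for members and −1 for others. I will fit Y ≈ X_ref B on normalized RNA by partial least squares, cross-validating the component number from a start of K.

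Third, I will apply B to the paired RNA and rescale, keeping the resulting scores S continuous. Another partial least squares fit gives S ≈ Z_bridge C. I will rescale Z_query C and take each nucleus's highest score as its label.

Fourth, I need my own check, as support comes from one healthy tissue and is weak for subtypes. Each paired batch will act as the bridge while I predict the others from accessibility alone. With labels mapped to shared categories, I will average the per-type misclassification rates and use that to choose both input and normalization. If peaks win here, I will use them.

Finally, I will pool fragments by assigned type, call peaks in each pool, and intersect them with the variants. Gene scores cannot say whether a particular enhancer is open, so this step requires peaks.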